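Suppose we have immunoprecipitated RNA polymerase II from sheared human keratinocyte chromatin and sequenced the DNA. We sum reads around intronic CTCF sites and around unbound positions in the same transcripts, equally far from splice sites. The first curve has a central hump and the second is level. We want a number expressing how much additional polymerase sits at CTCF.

A fragment must first be recovered from chromatin and then be captured by antibody. Call its recovery b and its capture e. For test sites t and controls c, expected ChIP counts are Ct = k·bt·et and Cc = k·bc·ec, where k reflects sequencing depth.

Thus Ct/Cc confounds capture with bt/bc, which alone can reach two or three. Mappability correction leaves this factor intact, and sparse IgG may conceal it.

Input skips capture, so It = m·bt and Ic = m·bc, with its own depth factor m. Recovery and depth then cancel:

R = (Ct/It)/(Cc/Ic) = et/ec.

This requires a shared b, so use input from the same cells and protocol, at similar depth. R is the odds ratio of [[Ct, It], [Cc, Ic]], so apply Fisher's exact test per bin, calibrating it by shuffling site labels.

R near one means no detectable enrichment beyond input. However, depleted input inflates R, as does nonspecific capture, particularly at active promoters and highly transcribed genes. Before inferring occupancy, exclude an input dip and seek independent evidence, such as a sense-strand GRO-seq peak.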